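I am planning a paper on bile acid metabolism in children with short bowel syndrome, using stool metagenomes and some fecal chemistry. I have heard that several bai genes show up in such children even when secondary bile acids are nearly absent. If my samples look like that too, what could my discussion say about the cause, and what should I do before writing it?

The natural first move is to write that the extra hits come from related enzymes in bacteria without the pathway. That is only one possibility. Real carriers might instead be too scarce or inhibited to make much product, with their remaining genes escaping my search. A detection table cannot choose between these accounts.

What I can say plainly is that baiA, baiB, baiCD, baiF and baiH are detected in nearly all stools from these children, so even all five together do not establish production. To say more, I need to work through several steps.

First, I will make my negatives worth interpreting. My references will cover Clostridium scindens, the uncultured Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25, searched at 80% identity. Merely relaxing the threshold could bring in baiE-like genes from outside complete operons.

Second, I will set each gene against measured bile acids, including stools from non-producers. If the five appear regardless, I will try baiE as the deciding marker and confirm that it follows the chemistry. I will use baiG and baiI only as support. After all, c-25 makes deoxycholic acid without a baiG ortholog, and the known operon of the Oscillospiraceae clade has no baiI.

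Third, I will take the baiE-negative samples, extract their reads assigned to the five genes, and search them against a broad protein database that also contains my carrier references.

Fourth, I will let the best matches set my wording. If they are other enzymes in non-carriers, I will write that the evidence points to cross-matching. If they closely match true carriers at low coverage, I will write that it suggests baiE was missed through insufficient depth. If they are mixed or ambiguous, I will give both explanations.

Whichever way that comes out, I will report the pattern separately from its proposed cause and base my production calls on the marker that tracks the bile acids.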